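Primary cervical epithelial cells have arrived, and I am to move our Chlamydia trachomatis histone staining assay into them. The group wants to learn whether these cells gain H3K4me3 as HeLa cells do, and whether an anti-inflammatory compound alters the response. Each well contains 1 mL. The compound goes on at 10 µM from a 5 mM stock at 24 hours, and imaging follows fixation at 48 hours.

A weak response would tempt me to conclude that primary cells are different, so I must avoid weakening it myself. In HeLa cells, simply renewing the medium at 24 hours takes away some of the later hypermethylation. Renewing it everywhere would balance compound against vehicle while concealing that reduction. I do not know whether primary cells behave likewise, so my plate has to tell me.

I need untouched wells and wells given only fresh medium, besides compound and vehicle, with infected and mock versions of each. The dose goes into the spent medium: 1,000 µL × 10 / (5,000 − 10) comes to 2.0 µL. I will dilute that, or solvent, in 100 µL borrowed from the well and rock it back in.

With inclusions excluded, I will collect per-nucleus intensities and the fraction above double the matched mock average. Untouched wells answer whether these cells hypermethylate. Setting refed and vehicle wells beside them shows whether feeding or dosing interferes. Compound versus vehicle comes last, interpreted with inclusion fluorescence in case bacterial growth has changed.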